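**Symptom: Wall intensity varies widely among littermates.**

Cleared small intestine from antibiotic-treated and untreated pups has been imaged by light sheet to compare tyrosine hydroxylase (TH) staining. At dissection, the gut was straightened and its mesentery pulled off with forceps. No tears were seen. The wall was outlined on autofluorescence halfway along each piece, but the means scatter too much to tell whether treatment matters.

**Likely cause:** Pulling off the mesentery is the clue. It can strip outer muscle and myenteric plexus, leaving submucosa that passes for the true surface even in micrographs. Such areas probably read low. Elsewhere, bright nerve stumps remain attached and raise the mean, unnoticed while TH is hidden.

**Remedy:** Have someone conceal the treatments, then proceed as follows.

1. Render each entire piece as 3D surfaces from autofluorescence and TH.
2. Search all sides for edges where muscle stops, resolving doubts in slices.
3. Keep only areas where the myenteric and submucosal plexuses are both complete, and discard pieces without any. Dim but structurally whole wall stays.
4. Remove bundles that you can follow in from outside. Thresholding them could erase plexus too.
5. Omit lumen and mucosa, which can contribute nonsympathetic signal.
6. Sum the original TH signal within the mask and divide by its volume.

**Verification:** Confirm that intestinal position and processing were matched, and compare the fraction removed between treatments. The size of these errors is not established, so calculate your means before and after the correction.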